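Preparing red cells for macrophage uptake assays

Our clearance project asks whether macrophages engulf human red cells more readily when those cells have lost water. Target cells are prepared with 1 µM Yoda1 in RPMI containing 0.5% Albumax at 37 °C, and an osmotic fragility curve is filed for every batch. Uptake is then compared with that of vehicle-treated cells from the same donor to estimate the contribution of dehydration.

Fragility shifts emerge only after roughly 6 hours under these conditions, so briefly treated targets cannot be assumed dehydrated.

1. Prepare 6- and 24-hour batches with matched vehicles, allowing time for water loss.
2. Include a 3-hour batch. Its curve should still match vehicle, helping reveal uptake caused by other drug effects.
3. Check Yoda1 activity in saline with 2 mM calcium, where shifts appear within 30 minutes.
4. Label batches dehydrated only when their half-lysis tonicity falls below vehicle, because the onset estimate rests on little evidence.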